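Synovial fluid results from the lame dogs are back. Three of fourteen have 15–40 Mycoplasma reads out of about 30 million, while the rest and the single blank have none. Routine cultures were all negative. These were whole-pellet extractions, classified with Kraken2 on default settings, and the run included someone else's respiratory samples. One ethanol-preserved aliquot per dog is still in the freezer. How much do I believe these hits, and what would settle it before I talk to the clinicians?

I'd treat these as unconfirmed leads. Mycoplasma can cause canine arthritis and routine culture misses it, but 15 to 40 reads could easily come from the respiratory samples or from misclassified dog DNA. One clean blank excludes neither.

Start with the data. Remove dog reads, rerun Kraken2 with confidence around 0.1 to 0.2, then BLAST the candidates and align them to the best matching genome, remembering that many canine species are now listed under Mycoplasmopsis. Distinct fragments scattered across the genome are encouraging, whereas duplicates, low-complexity sequence or rRNA-only hits are weak. Ask the core whether the respiratory samples contained that species, shared your preparation batch, and used unique dual indexes.

The deciding test is a validated Mycoplasma PCR on fresh extractions of the saved aliquots, ideally in a separate diagnostic lab, with positive products sequenced. Send the three positives and several negatives blinded, request extraction blanks and an inhibition control, and retain half of each. Avoid differential lysis host depletion, which can destroy Mycoplasma DNA, especially after ethanol.

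Finding the same species in the same dogs would be convincing, while negatives would weaken the case without excluding infection. If treatment decisions are pending, especially immunosuppression, tell the clinicians now that confirmation is under way, and request fresh fluid for Mycoplasma culture.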